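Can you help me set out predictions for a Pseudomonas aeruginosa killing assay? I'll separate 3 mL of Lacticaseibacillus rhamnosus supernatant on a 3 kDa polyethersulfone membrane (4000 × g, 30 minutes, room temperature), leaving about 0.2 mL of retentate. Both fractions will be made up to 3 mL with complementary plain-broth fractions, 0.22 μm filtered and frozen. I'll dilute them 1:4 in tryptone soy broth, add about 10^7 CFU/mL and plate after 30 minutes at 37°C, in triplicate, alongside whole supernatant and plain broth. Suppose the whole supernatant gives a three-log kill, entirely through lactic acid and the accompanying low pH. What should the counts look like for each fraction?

We can start with where the acid goes. Lactic acid is only 90 Da, so it crosses the membrane freely and has about the same concentration on both sides. The 2.8 mL of filtrate carries 93% of it, and the 0.2 mL of retentate carries 7%. After making each up to 3 mL, we have roughly 93% and 7% of the original strength.

Could that carryover make the retentate kill? It is about a fifteenth of the effective dose, and the added broth buffers it, leaving very little undissociated acid, so we can dismiss that. Could the filtrate's small loss matter? Acid killing depends steeply on pH, so we might lose some fraction of a log, but hardly all three. Buffering by the tryptone soy broth is already included in the whole supernatant's result.

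We therefore expect the activity to follow the filtrate. Plain broth should stay near 10^7 CFU/mL, and whole supernatant should fall to about 10^4. The filtrate should give roughly 10^4 to 10^5, matching whole supernatant or killing slightly less, while the retentate should remain near 10^7, indistinguishable from plain broth.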